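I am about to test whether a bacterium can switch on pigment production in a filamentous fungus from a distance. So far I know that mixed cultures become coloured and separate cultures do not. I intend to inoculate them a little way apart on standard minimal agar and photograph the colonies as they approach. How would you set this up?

Change the agar so that the fungus stays sparse. Standard minimal medium supports dense growth on which induction can be almost invisible, perhaps because the signal is shared among too many cells.

Use a buffered base with no added carbon or nitrogen, and grow each organism on its own small, inset plug of suitable medium. Watch for colour in the thin hyphae approaching the bacterium before they touch it.

This may not suit every fungus. First grow yours alone this way, checking that it spreads and that starvation does not colour it.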